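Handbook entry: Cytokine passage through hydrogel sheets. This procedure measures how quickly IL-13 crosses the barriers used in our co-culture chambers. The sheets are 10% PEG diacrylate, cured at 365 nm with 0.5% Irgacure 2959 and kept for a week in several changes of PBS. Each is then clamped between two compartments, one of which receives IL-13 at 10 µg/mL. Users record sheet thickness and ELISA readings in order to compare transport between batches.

1. Confirm the order of preparation. Dilute cytokines can be almost wholly lost when present during photocuring, probably through radical reactions. Here IL-13 meets only finished, washed sheets, so the standard procedure applies.
2. Stir both compartments at 37 °C, because unstirred liquid slows transport.
3. Collect and replace the receiving solution regularly to maintain the gradient.
4. Sum concentration times collected volume and plot it against time. Divide the steady slope by exposed area and donor concentration to obtain permeability, comparing sheets of equal thickness.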